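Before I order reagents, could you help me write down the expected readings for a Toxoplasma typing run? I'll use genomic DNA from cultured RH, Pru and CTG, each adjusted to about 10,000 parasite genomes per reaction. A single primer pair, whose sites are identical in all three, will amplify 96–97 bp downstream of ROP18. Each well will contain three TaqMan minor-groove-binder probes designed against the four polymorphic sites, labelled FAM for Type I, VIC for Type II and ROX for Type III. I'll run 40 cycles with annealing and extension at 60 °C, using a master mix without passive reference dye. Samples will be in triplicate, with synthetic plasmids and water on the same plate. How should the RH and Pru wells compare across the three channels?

The amplicons differ at only a few bases, so the question is whether a probe will also report the wrong type. Minor-groove-binder probes are short enough that even one well-placed mismatch lowers their melting temperature by several degrees or more, sharply reducing binding and cleavage at 60 °C. Any residual signal should be a shallow drift, easily distinguished from a matched curve. Your plasmids will show that background and let you set each threshold above it, so it should not change the calls.

RH should give a strong sigmoidal FAM curve, with VIC and ROX below threshold. Pru should give a strong VIC curve, with FAM and ROX below threshold. With no passive reference, ROX serves purely as the Type III reporter.

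Equal inputs and identical primer sites should give similar Cq values for RH in FAM and Pru in VIC, roughly in the mid-20s and within a cycle or two of each other, although plateau heights may differ between dyes. Each should match its plasmid's channel pattern, and water should stay flat.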